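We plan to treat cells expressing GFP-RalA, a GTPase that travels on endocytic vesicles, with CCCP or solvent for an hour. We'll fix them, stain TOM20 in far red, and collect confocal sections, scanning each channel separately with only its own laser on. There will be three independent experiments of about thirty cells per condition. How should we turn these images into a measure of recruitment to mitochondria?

Bleed-through is the usual worry, but separate scans of such widely spaced dyes should take care of it. I would think harder about the fact that your protein can arrive without occupying the same space as your marker.

Whenever a measurement demands something beyond the event itself, real events that fail the extra demand go uncounted. Biochemists meet this when they measure P450 enzymes by carbon monoxide binding. The enzyme must first be chemically reduced, so one that reduces only partly seems scarcer than it is.

For you, the extra demand would be shared pixels. After CCCP, Ral tends to collect in puncta beside mitochondria, so Manders coefficients and within-mask intensity can miss its arrival. Dividing by a surrounding background ring can even suggest that it left, because the puncta land in the denominator.

Start by drawing intensity profiles across mitochondria in each condition. If the peaks are offset, measure proximity throughout. Apply median and top-hat filters, threshold both channels, and slide a square window over the image, counting mitochondrial pixels (m), RalA pixels (p) and pixels in either mask (u). Average min(m/p, p/m) × (m + p)/(2u) over windows containing both channels. Try widths of 4, 8, 16 pixels and upward on pilot controls, and fix the one that best separates them before comparing your experiment means.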